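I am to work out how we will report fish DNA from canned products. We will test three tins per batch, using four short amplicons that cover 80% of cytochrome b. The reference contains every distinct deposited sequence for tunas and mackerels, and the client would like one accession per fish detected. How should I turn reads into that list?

This is a request for a single name, based on a partial view of many similar things. Any two that differ only out of view will look the same, and seeing most of each is no guarantee against it.

My reference probably holds many haplotypes just a base or two apart. Where those bases lie outside the amplicons, a top hit would give the client false precision.

In unclustered Greengenes, six error-free amplicons covering 80% of bacterial 16S pin down only about 40% of sequences, and V4 about 21%. I cannot borrow those rates for fish, so I will count mine before agreeing to anything. I will run our primers over the whole reference in silico, keep only the bases we read, and group entries matching in all four regions. Lone entries will be reported by accession, and the others as complete groups.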